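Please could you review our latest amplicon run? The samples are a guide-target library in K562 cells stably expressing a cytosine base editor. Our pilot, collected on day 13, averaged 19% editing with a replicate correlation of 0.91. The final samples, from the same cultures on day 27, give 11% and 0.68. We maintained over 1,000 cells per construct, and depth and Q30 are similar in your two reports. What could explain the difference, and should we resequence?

I wouldn't resequence the same libraries yet, since similar depth and Q30 make the run an unlikely cause. I don't have the reports or reads here, but from your figures my best bet is the late harvest. With a constitutive cytosine editor, measured editing can fall and replicates diverge from about three weeks, even though edits are permanent. The cause isn't certain, but if the editor carries a fitness cost, cells with little or no expression can outgrow edited ones. Silencing alone would only stall editing, so a fall suggests selection, and uneven outgrowth would also lower the correlation. Good coverage limits random drift but can't prevent selection.

The next possibility is a bottleneck during sample preparation. Keeping 1,000 cells per construct doesn't help if too little amplifiable DNA enters the PCR, although that explains the noise better than the lower mean. Extra cycles can also increase template switching, which uncouples guides from targets. Finally, a change in the analysis window, filters or reference could shift the average.

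Start by running both datasets through one pipeline and comparing the same well-covered constructs, including their guide-target mismatch rates. A broad fall in editing with increasingly uneven construct abundance would fit outgrowth. Then prepare fresh libraries from day 13 and day 27 DNA side by side, with duplicate PCRs and the fewest cycles that work. Aim for your full coverage, allowing roughly 10 micrograms per million K562 cells. If the duplicates agree and day 27 stays low, the change is in the cultures. If they disagree or the gap closes, preparation was the problem. Editor staining or a Cas9 blot on cells saved from both dates would help confirm loss of expression.

If it is biological, use day 13 as your main dataset, provided the pilot covered the library adequately, and avoid averaging the two dates. Next time, start with freshly selected or sorted editor cells, maintain selection for both editor and library, and harvest on days 10, 14 and 17, with earlier and later samples to locate the rise and decline. Within each replicate, pool reads from consecutive days where editing is near its maximum and both replicates and days agree.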